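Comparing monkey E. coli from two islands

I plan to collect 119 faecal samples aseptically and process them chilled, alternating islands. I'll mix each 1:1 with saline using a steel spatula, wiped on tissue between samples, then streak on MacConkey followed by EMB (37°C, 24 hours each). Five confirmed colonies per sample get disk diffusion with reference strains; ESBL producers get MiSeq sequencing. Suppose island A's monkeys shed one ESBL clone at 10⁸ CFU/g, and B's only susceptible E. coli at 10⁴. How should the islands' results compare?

The step I'd look at hardest is the spatula, because wiping removes visible faeces without sterilising the steel. Alternating islands means that each B sample follows an A sample with ten thousand times more E. coli.

Just 0.1 mg of A's faeces carries 10⁴ CFU, matching all the E. coli in a gram of B's. A residue of roughly a milligram is plausible after wiping, and would make the ESBL clone about 90% of the E. coli in that gram. MacConkey and EMB grow both strains, so most of your five picks could be contaminants. Carryover from B into A would be negligible. Chilling won't prevent this, and reference strains only check the susceptibility test.

The true difference is ESBL carriage on A and none on B, but as planned you will probably recover the clone from both islands, including many B samples. MiSeq will show near-identical genomes, falsely suggesting transmission. Use a fresh sterile disposable spatula for each sample, or wash and autoclave the steel ones, and process saline blanks with the same handling after A samples. Keep untouched aliquots so that you can re-isolate any shared clone. With those changes, B should yield only susceptible isolates.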